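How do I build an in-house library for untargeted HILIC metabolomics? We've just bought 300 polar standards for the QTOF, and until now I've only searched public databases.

I'd run the standards in small mixtures on the exact method you use for samples, recording retention time, observed ions and MS/MS for each. Settle the column, buffer, pH, gradient and re-equilibration time first, because your retention times depend on all of them.

- Make a spreadsheet with name, InChIKey, formula, salt form and storage position. Calculate masses from the parent compound, without counterions or water of hydration.
- Prepare stocks at 1 to 10 mM in water or 50% methanol, and store aliquots at -80 °C. Stubborn compounds such as tyrosine and guanine need dilute acid or base. Make thiols and reduced cofactors fresh.
- Pool them into 20 mixes of 15. Separate isomers and compounds that fragment into one another, such as ATP and ADP.
- Dilute to about 10 µM in roughly 75% acetonitrile and inject 2 µL. Repeat weak compounds at 50 µM and saturated ones at 1 µM.
- Acquire both polarities with an inclusion list, narrow isolation and separate spectra at 10, 20 and 40 eV. Every ten injections, run a blank and a reference mix spanning the gradient.
- Inspect each entry, looking for mass error within about 5 ppm, a sensible peak shape and agreement with public spectra. Record adducts and in-source fragments too, since they will explain many of your unknowns. If a small amine seems weak or missing, look 41.027 above [M+H]⁺ for its acetonitrile adduct, which can dominate, especially with an unheated probe. Collect its MS/MS too, and keep source settings and LC flow fixed, since they shift the balance between these ions.
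- Export as an MSP file with retention times, which MS-DIAL can search. Your vendor's library editor is easier if you already process everything in its software.

Then spike the mixes into a pooled sample extract, since matrix can shift HILIC retention. Start with a matching window of about 0.3 minutes, and include the reference mix in every future batch to track drift.

Single injections are better for ambiguous or missing compounds, and public databases remain useful for putative annotations beyond your set. Allow about a week of instrument time and several more for curation, and take one mix all the way through to a successful library search before preparing the rest.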